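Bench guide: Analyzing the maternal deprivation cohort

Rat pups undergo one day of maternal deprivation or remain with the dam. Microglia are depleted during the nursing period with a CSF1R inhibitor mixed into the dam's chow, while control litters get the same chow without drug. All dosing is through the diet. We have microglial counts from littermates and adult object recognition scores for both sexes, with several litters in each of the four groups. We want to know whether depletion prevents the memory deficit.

1. Confirm how treatment was delivered. When newborns receive injected liposomes, the particles, needle and anesthesia may add a second challenge to stress, so saline and uninjected groups are needed under both rearing conditions. Here dosing is dietary and the controls are already uninjected. Proceed with the four existing groups.
2. Verify depletion and its duration from the littermate counts, because drug given to the dam must reach the pups to be informative.
3. Take the deprived mean minus the normally reared mean within each diet and sex. The difference on control chow estimates the effect of deprivation itself.
4. Subtract the control chow difference from the inhibitor difference and give a confidence interval. This interaction directly tests whether treatment changes the deficit. Account for litter, since littermates share a dam and diet.
5. Compare diets among normally reared rats, because a gap can also close when the drug worsens their scores.
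6. If deprivation impairs recognition on control chow and depletion reduces that impairment, report support for microglial involvement in the usual way.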